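When two properties feed one measurement, a difference in either looks the same. Take a microscope that senses height by holding a tiny pipette just above a surface. Strong surface charge narrows the gap, making the surface seem lower. Lay a weakly charged membrane on charged mica, and its apparent thickness includes that charge difference.

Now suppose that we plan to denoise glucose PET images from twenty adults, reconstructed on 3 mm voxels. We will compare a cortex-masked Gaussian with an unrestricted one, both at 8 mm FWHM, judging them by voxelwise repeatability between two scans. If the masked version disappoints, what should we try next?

Ask what else changes between the things compared, because the score will absorb that too. Our apparent thickness is repeatability, and our charge is the amount of averaging. Since repeatability generally rewards averaging, I'd suspect that the mask is handicapped, and we might abandon a useful method.

At equal FWHM, masking leaves fewer voxels to average, especially when they're about as thick as cortex. So next, narrow the unrestricted Gaussian until both reduce cortical noise equally. Start with white noise, matching median output variance. PET noise is spatially correlated, so check the match on real scan-to-scan differences. If averaging explains the deficit, it should disappear. Then, before claiming better accuracy, compare both filters and unsmoothed images against an independent reference.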